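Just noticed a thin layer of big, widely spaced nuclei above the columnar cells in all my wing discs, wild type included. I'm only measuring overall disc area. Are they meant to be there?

Yes, they're meant to be there. That's the peripodial epithelium, the thin squamous layer that faces the columnar disc proper across a narrow lumen. Its cells are broad and flat, which is why the nuclei look so large and far apart.

It lies over the same footprint, so it won't affect your area measurement. Just trace or threshold the outer edge of the disc on a maximum projection, leaving out any attached trachea and cutting across the stalk at the same place each time.

Mounting matters more, because squashed discs spread. Use the same spacer and volume of medium for every genotype, and compare larvae of the same stage.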